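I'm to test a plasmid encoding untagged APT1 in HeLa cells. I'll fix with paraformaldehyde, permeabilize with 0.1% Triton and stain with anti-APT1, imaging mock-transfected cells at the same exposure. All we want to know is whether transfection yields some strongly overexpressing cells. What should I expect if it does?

Autofluorescence from the transfection reagent is the obvious worry, but the mock coverslip covers that.

I am relying on one antibody in crosslinked material, where covered binding sites can make a protein seem absent. Endogenous APT1 can vanish after Triton, probably for that reason. Replacing Triton with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, can reveal it in mitochondria, unlike the apparently tag-driven Golgi and plasma membrane pattern of fluorescent fusions. Labs disagree, so mapping it would need a knockout check.

But I'm only looking for overexpression, which ordinary staining can detect. Missing the endogenous protein just darkens the background. I expect bright cells among dim or blank neighbours, and I'll use Triton as planned.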